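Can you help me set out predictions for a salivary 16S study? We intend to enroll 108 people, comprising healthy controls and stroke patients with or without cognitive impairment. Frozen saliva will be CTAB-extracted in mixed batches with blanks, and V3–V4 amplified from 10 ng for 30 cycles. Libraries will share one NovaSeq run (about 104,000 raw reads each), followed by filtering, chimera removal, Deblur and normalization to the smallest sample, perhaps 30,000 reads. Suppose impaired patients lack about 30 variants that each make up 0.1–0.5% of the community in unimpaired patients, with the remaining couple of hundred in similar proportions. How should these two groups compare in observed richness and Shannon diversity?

Let's start with what we count, which is each variant's share of the amplified 16S molecules. Richness responds to whether a variant is detected, while Shannon also weights its share. At 30,000 reads, a variant at 0.1–0.5% gives us about 30–150 reads, so we are very unlikely to miss it by chance. Could human DNA in saliva leave too little template? Even if only a tenth of our 10 ng is bacterial, we have roughly a few hundred thousand genomes, and hundreds for a 0.1% variant. That is ample.

Could contaminants or residual chimeras create or fill the gap? They would have to contribute tens of variants preferentially to one group. With bacteria-rich saliva, mixed batches, blanks, one run and equal depth, that is unlikely. If the variants were not really missing, we'd expect overlapping distributions with similar centres for both measures.

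Now we can size the Shannon change. Thirty variants averaging 0.3% make up about 9% of the community. If we call the diversity of the remaining community H, in natural-log units, the full community has 0.91H, plus about 0.30 for the split between the two sets, plus about 0.30 for diversity within the extra thirty. The difference is therefore roughly 0.60 minus 0.09H. For a plausible H of 3.5–4.5, we get about 0.2–0.3.

So we predict that impaired patients will be lower on both measures. Observed richness should fall by about 30, from roughly 230 to 200, or 13%. Shannon should fall proportionally less, by roughly 0.2–0.3 natural-log units (0.3–0.4 bits), or around 6%. We should expect Shannon values to overlap between groups, because individuals also differ in how strongly their commonest taxa dominate.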